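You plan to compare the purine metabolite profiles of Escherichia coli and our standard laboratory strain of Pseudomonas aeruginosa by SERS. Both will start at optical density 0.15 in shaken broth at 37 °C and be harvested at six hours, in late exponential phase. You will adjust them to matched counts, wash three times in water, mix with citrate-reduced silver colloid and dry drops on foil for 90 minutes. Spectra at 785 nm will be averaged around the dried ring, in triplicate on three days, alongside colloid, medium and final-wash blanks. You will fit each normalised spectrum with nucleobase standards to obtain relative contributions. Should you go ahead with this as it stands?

I want a difference in fitted contributions to mean a difference in purines, so I need to consider what else separates these two preparations. Growth phase and cell number are matched. Water washing starves the cells and prompts purine release, but that is largely the signal I am measuring, and both species get the same treatment. Uneven drying and colloid variation are reasonably covered by ring averaging and three separate days, while the blanks will reveal citrate and medium bands.

The organisms also differ in what else they deliver to the silver. P. aeruginosa typically begins making pyocyanin and cyanide as cultures become dense, around my harvest point, whereas E. coli makes neither in comparable fashion. Pyocyanin gives strong SERS at 785 nm, helped by its broad red absorption, and has bands across the fingerprint region. A fit containing only nucleobases could assign some of that intensity to purines. Cyanide binds silver very tightly and could displace adsorbed purines unequally. Normalisation would remove a uniform loss of signal, but not a selective one.

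Three washes should remove most of what accumulated in the broth, and the final-wash blank tests that. However, that blank contains no cells. My samples hold cells against silver for up to 90 minutes, during which they can release retained pigment and possibly keep producing both compounds. I do not know how much washed, starved cells of our strain will supply, but little would be needed, and the effect would recur in one species on all three days, looking like reproducible biology.

I will therefore run one pilot before the full comparison, preparing both species exactly as planned and examining the unnormalised spectra for pyocyanin, against a standard, and for the silver cyanide band near 2100 to 2150 cm⁻¹. If neither appears, I can proceed unchanged. If either does, I will use a mutant lacking that product to establish whether the species difference persists. As it stands, the plan risks reporting Pseudomonas secondary metabolism as a difference in purine profile.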